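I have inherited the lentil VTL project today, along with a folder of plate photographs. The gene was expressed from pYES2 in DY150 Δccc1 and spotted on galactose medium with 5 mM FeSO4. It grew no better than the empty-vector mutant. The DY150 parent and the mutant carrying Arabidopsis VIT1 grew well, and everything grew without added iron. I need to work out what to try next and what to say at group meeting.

Spots stay faint when cells cannot clear enough iron from their cytosol. Had these been BY4741 cells, I would first retest in DY150, since BY4741 can hide rescue by a plant VTL. But these plates already use DY150, and the controls behaved, so ordinary troubleshooting comes next. I will lower the iron, score against the empty-vector mutant, and check that the protein accumulates and where it goes. At the meeting I will report no complementation under these conditions, which still leaves transport in lentil possible.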